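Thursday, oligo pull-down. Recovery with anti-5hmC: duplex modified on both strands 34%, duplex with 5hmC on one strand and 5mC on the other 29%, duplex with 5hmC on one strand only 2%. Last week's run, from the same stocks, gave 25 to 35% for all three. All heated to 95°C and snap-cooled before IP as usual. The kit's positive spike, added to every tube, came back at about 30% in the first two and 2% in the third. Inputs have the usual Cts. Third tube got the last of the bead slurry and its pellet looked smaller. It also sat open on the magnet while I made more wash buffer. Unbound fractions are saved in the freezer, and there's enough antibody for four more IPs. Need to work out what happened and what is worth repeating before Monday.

The third IP most likely failed at bead capture. Its positive spike fell to 2% too, so the problem affected the whole tube and says nothing about 5hmC on one strand. Normal inputs and last week's result clear the stocks.

Too few beads is my best bet, given the small pellet. Drying on the magnet comes next and may have contributed. Missed antibody is a distant third.

First I'll purify and qPCR all three unbound fractions for oligo and spike. Nearly all the input remaining in tube three would mean failed capture. Depletion like the other two would mean it bound and was lost or never eluted, which fits drying. That's only 100% versus at most about 70%, as little as half a cycle, so I'll run triplicates and won't hold up the repeat for it.

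On Friday I'll use two IPs, for the one-strand duplex and the fully modified control, both spiked, leaving two in reserve. I need to find fresh beads today. I'll resuspend them before each aliquot, make the wash buffer beforehand and keep the pellets wet.

If both return to 25 to 35%, I'll log Thursday's tube as a technical failure. If the spikes are low, I'll check beads and buffers before using more antibody. If only the one-strand duplex is low, I'll use the last two IPs on a freshly annealed batch and the control.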